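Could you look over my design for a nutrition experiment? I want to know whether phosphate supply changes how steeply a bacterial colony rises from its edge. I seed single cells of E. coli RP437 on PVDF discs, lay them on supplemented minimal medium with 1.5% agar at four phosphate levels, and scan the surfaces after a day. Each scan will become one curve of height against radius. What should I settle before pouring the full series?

Delete the flagellin gene, *fliC*, and use that strain at every phosphate level. Hard agar cannot hold cells that sit on a filter above it, so swimmers can build lopsided, inconsistent colonies whose averaged curves blur edge steepness. Keep *flu* and *fimA*, since removing these adhesins is unnecessary and may change shape.

Support for this is qualitative and covers one strain and medium, so first image your original and ΔfliC strains at 24 hours on your own plates. Average radially once the deletion gives circular outlines, matching profiles in all directions and replicates that overlap.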